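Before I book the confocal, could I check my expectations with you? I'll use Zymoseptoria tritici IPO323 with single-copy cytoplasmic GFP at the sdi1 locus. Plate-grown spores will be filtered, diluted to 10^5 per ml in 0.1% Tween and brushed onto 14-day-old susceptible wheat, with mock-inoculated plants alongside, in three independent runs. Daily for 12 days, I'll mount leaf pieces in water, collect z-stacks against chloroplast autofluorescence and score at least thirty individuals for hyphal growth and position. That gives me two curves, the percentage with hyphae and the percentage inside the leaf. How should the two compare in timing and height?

Let's draw the sequence for one spore. It lands, produces a hypha, grows across the surface and enters if it reaches a stoma and gets through. Every individual inside has therefore already formed a hypha, while many with hyphae remain outside. With the same denominator, and internal hyphae counted in both categories, the entry curve cannot exceed the hyphal curve.

Could the label distort this? Making GFP costs something, and sdi1 encodes a respiratory enzyme subunit. However, standard integration there preserves a functional, carboxin-resistant enzyme, and a single copy of free cytoplasmic GFP is a small burden. We would need delays of days or a specific penetration defect to alter the picture, and neither is likely.

We might also miss internal hyphae because fluorescence weakens with depth. Initial entry occurs just beneath the stomata, though, within confocal reach, so stacks extending into the chloroplast-rich mesophyll should capture it well enough.

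We should expect the hyphal curve to rise first, starting within roughly one to two days and probably reaching a majority over the following days. Entry should lag by several days, climb gradually and remain well below it, probably still a minority at day 12. The gap represents real, prolonged surface growth, with individuals entering at different times. At thirty individuals per sample, daily wobbles of roughly ten percentage points are ordinary, but the earlier, higher hyphal curve should be clear across the three runs.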